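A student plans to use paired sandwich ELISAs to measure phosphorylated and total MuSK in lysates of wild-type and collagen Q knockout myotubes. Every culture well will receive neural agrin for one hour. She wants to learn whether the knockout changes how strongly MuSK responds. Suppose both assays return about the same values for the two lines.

**How do these readings come about, and what do they leave out?**

Agrin activates MuSK at the cell surface, and detergent then releases surface and internal MuSK into one sample. Neither ELISA records where the receptor was. Cultured myotubes lacking collagen Q have normal total MuSK but only about 60% of the usual surface amount, so their ordinary-looking ratio conceals substantially greater phosphorylation per surface receptor.

**What should she add?**

She needs cultures of each line that receive no agrin, since activation can cause internalization. She should label the intact cells with a biotin reagent that cannot cross membranes, lyse them, and collect labeled proteins on streptavidin. She then blots for MuSK and its coreceptor LRP4, normalizes to transferrin receptor, and checks total MuSK in the input.

**What should she calculate and report?**

With wild type set to one and totals equal, she divides the ELISA ratio by surface MuSK. The result is an index, because phosphorylation of the surface pool itself is not measured. She should tabulate it next to the uncorrected ratio and the surface level.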